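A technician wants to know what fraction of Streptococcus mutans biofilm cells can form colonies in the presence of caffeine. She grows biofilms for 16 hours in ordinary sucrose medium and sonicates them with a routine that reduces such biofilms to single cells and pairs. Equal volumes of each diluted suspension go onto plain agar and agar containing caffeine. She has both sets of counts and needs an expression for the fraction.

Begin with how a colony arises. Suppose a suspension holds N viable cells in particles averaging m viable cells each. It then contains N/m particles able to found a colony. If a fraction f of the suspension is plated, and each particle grows with probability p, the expected count is C = fNp/m.

For equal N and f, the ratio between conditions is therefore:

C(caffeine)/C(plain) = [p(caffeine)/p(plain)] × [m(plain)/m(caffeine)].

The last factor causes trouble when intact biofilms receive caffeine before sonication. Within hours they can become more cohesive, apparently through a lectin that attaches cells to matrix. Then m rises in the treated group, and dispersal has to be calibrated on the most resistant condition.

Here the cells first meet caffeine on the agar, after dispersal. Both plates receive particles from the same tube, so m is identical and the factor equals one.

The ordinary calculation stands, and her sonication needs no change. She should divide the caffeine count by the plain count for each biofilm, then summarize this relative plating efficiency across independent biofilms.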